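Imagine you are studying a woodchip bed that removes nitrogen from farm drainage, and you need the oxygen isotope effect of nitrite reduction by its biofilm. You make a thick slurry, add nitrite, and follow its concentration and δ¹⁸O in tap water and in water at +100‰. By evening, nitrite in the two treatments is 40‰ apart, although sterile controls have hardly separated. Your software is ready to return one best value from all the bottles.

Hold off, because that gap means the biofilm is rapidly trading nitrite's oxygen with water. Whatever your model misses about that trade, the label can magnify into a false isotope effect. One overall fit would bury it.

Add waters near +25 and +55‰, and run all four in triplicate from shared slurry. Put k(δwater + εeq − δnitrite) into your isotope balance, with εeq fixed at its abiotic value, roughly 12‰ at 30°C, and k equal to the sterile rate plus a fitted biological rate.

Now comes the essential move. Fit bottle by bottle, allowing either sign and checking that the data move your priors. Plot every parameter against water δ¹⁸O, including the combined nitrate isotope term if nitrate forms. Real effects give flat lines, and only then may you pool.

If you see slopes, refit at several shared, fixed k values, and report what persists as model uncertainty. For the field, favour tap-water estimates, test the whole range, and reconsider k for field biomass. Those estimates could still be biased. Evidence for this drift is thin and its cause unsettled, so let your own plot decide.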